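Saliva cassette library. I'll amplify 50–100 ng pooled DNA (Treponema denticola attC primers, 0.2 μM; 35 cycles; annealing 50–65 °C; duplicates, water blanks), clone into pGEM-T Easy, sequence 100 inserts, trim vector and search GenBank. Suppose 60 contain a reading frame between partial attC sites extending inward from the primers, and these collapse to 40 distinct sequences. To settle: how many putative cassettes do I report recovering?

My first concern is mispriming, since saliva contains plenty of human and unrelated bacterial DNA, and 35 cycles with annealing as low as 50 °C will amplify some of it. Every product carries primer sequence, so primer matches alone prove nothing. But these 60 inserts have partial attC sites continuing inward from the primers, and that sequence comes from the template. A random product is very unlikely to have it at both ends with a reading frame between. I expect misprimed products to fall among the inserts already rejected.

Next I think about the polymerase. Taq supplies the A overhangs for pGEM-T Easy, but it also introduces errors, very roughly one per kilobase after this much amplification. That could split copies of one cassette if I counted every single-base difference. Such copies would still be over 99% identical, though, so ordinary alignment and collapsing merges them, and they would not resemble different cassettes.

The cloning step also selects, because ligation favours short inserts and the vector's lac promoter can express products that E. coli tolerates poorly. That loses cassettes without creating any, so it limits what I can say about total diversity while leaving the recovered count intact.

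With clean water blanks, I would report 40 distinct putative gene cassettes, from 60 cassette-containing clones among 100 sequenced, and state the identity threshold used to collapse them. A cassette needs no GenBank match to count, and the primers alone do not establish that it came from T. denticola.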